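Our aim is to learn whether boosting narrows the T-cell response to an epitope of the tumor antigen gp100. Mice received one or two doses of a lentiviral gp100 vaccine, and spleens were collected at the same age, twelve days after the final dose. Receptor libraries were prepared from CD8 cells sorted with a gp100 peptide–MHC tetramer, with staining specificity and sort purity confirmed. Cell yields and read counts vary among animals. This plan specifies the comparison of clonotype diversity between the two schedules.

A quick tally of clonotypes would make samples with more cells or reads look more diverse, so we will standardize sampling depth before comparing schedules.

Attribution to the antigen becomes a problem when unsorted T cells are sequenced. Expansions against the vector preparation then enter the diversity estimate, and a sequenced empty-vector group is needed to account for them. Our libraries come from verified gp100 tetramer-binding cells, so those unrelated clones have already been excluded. The ordinary two-group comparison is appropriate, and this question needs no empty-vector arm.

For each mouse, we will calculate D = exp(−Σ p ln p), with p denoting clonotype frequency after downsampling to a common depth that the smallest cell yield can support. We will compare log10(D) between schedules, treating the mouse as the unit of analysis, and report the fold difference with its confidence interval.

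Lower diversity after two doses will be interpreted as narrowing of the splenic response to this epitope. The conclusion will apply to that population and will not be extended to the whole repertoire.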